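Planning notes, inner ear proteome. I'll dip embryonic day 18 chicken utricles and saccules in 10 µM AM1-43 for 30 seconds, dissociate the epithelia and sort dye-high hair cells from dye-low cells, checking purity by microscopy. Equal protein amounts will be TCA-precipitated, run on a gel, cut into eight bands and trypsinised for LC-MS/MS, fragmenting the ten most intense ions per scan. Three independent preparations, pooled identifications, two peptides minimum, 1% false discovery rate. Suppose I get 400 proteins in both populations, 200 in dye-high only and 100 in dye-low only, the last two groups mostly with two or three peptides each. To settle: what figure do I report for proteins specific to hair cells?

My first concern is whether absence from a list means absence from the cells. Each population probably contains roughly 8,000 to 10,000 proteins, while I identify 600 in dye-high and 500 in dye-low. I am seeing well under a tenth of the proteome.

A digest split eight ways still puts thousands of peptides into each run, probably tens of thousands. Fragmenting ten ions per scan favours the strongest, and weaker ones are picked inconsistently or give unusable spectra. My exclusive proteins, with two or three peptides each, sit right at this limit. If an equally abundant protein yields an average of two identified peptides in each population, a rough Poisson estimate gives it a 60% chance of passing on either side. It then has about a 48% chance of appearing in exactly one list. A few hundred borderline proteins could therefore produce much of my 300 exclusives without any biological difference. The 1% false discovery rate accounts for only about seven wrong identifications and says nothing about missed ones.

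The 200 versus 100 imbalance doesn't rescue a count either. Slightly better recovery from dye-high cells, or a few dominant proteins crowding the dye-low runs, could produce it despite equal loading. Pooling the preparations also hides whether a protein appeared once or every time. Conversely, a few percent of stray hair cells could put an abundant, truly specific protein among the shared 400.

I can't report a number of hair-cell-specific proteins from these lists. I'll report 600 proteins identified in dye-high cells, of which 200 were detected only there, mostly near the detection limit. I'll then compare peptide intensities across all 700, preparation by preparation, and call consistently higher proteins enriched. Specificity will need targeted mass spectrometry or immunostaining, and the supported set will probably be far smaller than 200.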